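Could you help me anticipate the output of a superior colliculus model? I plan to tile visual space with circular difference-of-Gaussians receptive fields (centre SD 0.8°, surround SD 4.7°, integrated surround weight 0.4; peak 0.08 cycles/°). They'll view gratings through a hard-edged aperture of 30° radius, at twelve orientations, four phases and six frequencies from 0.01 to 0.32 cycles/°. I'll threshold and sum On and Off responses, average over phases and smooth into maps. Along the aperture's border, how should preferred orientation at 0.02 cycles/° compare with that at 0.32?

Let's follow the grating through the model. Circular fields have no orientation preference, but the aperture cuts the grating and spreads its spectrum along the edge normal. At 0.32 cycles/°, the filter passes only about 27% of an intact grating. Bars parallel to the edge spill energy down into the passband, whereas perpendicular bars cannot. For a field on the border, we get rough amplitudes of 0.31 and 0.14, respectively.

Could that depend on our surround? It would have to cancel a twofold difference, yet it contributes only about 0.02 here. The centre produces the effect, so other reasonably broad surrounds will preserve it.

At 0.02 cycles/°, we are below the passband peak, and the surround matters. Just inside the border, perpendicular bars recruit slightly less suppression and win by roughly 1–2%. On and outside the border, parallel bars have a small advantage, but thresholding preferentially discards the weak outside responses.

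Next we sum On and Off and average. Four quarter-cycle phases leave a position-dependent ripple of up to roughly 17% either way. Smoothing removes much of it, but the remainder could distort the weak low-frequency map. We can avoid this by using 32 or more phases.

So we should expect a roughly 90° switch, from weak radial preference at 0.02 cycles/°, with bars perpendicular to the border, to strong tangential preference at 0.32. The radial band should lie a few degrees inside the edge and be sensitive to thresholding and smoothing, while the tangential band should be robust.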